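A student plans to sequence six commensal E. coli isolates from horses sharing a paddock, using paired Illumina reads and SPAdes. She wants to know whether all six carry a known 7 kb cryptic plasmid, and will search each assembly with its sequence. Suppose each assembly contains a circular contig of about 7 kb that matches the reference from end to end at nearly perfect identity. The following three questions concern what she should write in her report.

An assembly is an incomplete account of its reads: with E. coli short reads, SPAdes can omit an entire plasmid from the contigs and the graph even when there are enough reads to reconstruct it.

**Question 1. Does that affect the conclusion for these horses?**

It does not. The omission matters when a search finds nothing and someone takes that to mean the isolate lacks the plasmid. Such an isolate is unresolved until its reads have been examined. Here, every assembly contains the complete target. Whatever causes plasmids to go missing, this one has come through culture, DNA preparation, sequencing and assembly in all six samples. The loss of plasmids from other assemblies takes nothing away from a positive call.

**Question 2. How should she document the matches?**

She follows the ordinary procedure. First, she takes the alignment between the reference and the matching contig for each isolate. A circular sequence can start at any position, so she counts two adjoining alignment blocks together if the match wraps around the end. Next, she divides aligned length by reference length to show how much of the plasmid is present. She then divides aligned length by contig length to show how much of the contig belongs to that plasmid. Under the supposition given, both fractions are close to one. Finally, she tabulates them alongside the isolate name, contig identifier and percentage identity.

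**Question 3. What can she conclude, and is the analysis finished?**

Her question was whether all six isolates carry one named plasmid, and a full-length match on a circular contig of the right size answers it for each. She is making no claim of absence, so the assembly search completes the job. She should report that all six isolates carry the 7 kb plasmid and submit the table as her evidence.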